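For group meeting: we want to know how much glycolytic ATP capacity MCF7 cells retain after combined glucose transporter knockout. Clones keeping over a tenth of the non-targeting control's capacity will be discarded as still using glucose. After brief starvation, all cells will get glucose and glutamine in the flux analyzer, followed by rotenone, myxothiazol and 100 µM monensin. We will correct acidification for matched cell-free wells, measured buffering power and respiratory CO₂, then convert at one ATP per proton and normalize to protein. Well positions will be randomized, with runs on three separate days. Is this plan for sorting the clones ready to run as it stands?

You care about ATP made from imported glucose, and you will record protons appearing in the medium. One ATP per proton is right for glucose going to lactate. Buffering is measured, respiratory CO₂ should be small after rotenone and myxothiazol, and randomization across three days handles plate effects. That leaves the question of whether the remaining acid really represents lactate in a cell that can barely import glucose.

Monensin makes me doubt it. You are adding it to raise ATP demand at the sodium pump, but it does so by carrying sodium in and protons out, so it can acidify the medium directly. That requires a membrane and a sodium gradient, which cell-free wells lack. A true knockout with respiration blocked will also run down its ATP, releasing more protons, and may burn glycogen that survived the brief starvation.

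Could that reach a tenth of control? Twenty thousand cells hold roughly 40 nanoliters. If they export 10 millimoles of protons per liter of cell volume, that is 400 picomoles, or 40 per minute over ten minutes. Against a control producing a few hundred per minute, this is right around your cutoff. The estimate is rough and the efflux should fade, but at 100 µM monensin I would not count on later readings coming from healthy cells. So I see a real risk of discarding your best knockouts, though I can't say how large the false signal will be.

I would not run it quite as it stands. Give every clone and the control matched wells without glucose, with identical injections, and apply the cutoff to the glucose-dependent difference. Then, before discarding a clone, confirm that it releases glucose-dependent lactate into the medium at over a tenth of the control rate.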